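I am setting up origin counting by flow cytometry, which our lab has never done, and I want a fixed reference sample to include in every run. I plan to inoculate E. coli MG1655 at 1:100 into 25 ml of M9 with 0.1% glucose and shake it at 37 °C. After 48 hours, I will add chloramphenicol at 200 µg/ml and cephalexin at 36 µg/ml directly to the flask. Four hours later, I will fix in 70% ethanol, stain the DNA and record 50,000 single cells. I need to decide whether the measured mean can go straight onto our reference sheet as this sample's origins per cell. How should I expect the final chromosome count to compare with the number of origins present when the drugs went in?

Chromosome number after run-out equals the earlier origin number provided that initiation stops, division stops and every existing fork finishes. Those conditions are normally met in growing, fed cells. This culture will have exhausted its 0.1% glucose long before 48 hours, so each needs reconsidering.

New initiation would raise the count, but starvation and chloramphenicol both oppose it. Division would lower it, but these cells should have largely stopped dividing, and cephalexin blocks further septation. Cephalexin lysis is also unlikely without growth.

Fork completion is less certain. The drugs supply no carbon, so a fork stalled for lack of energy or nucleotides would probably stay stalled for another four hours. That cell would have two origins but less than two chromosomes' worth of DNA, and a successful run-out on an exponential culture would not expose the problem. However, growth in minimal glucose involves little overlap of replication rounds, and cells entering starvation generally stop initiating while completing rounds already under way. Most should therefore hold finished chromosomes before treatment, each with one origin. A substantial stalled fraction would appear between the histogram peaks.

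The remaining issue is converting fluorescence into a count. Peaks at one and two chromosomes have the same ratio as peaks at two and four, and recording 50,000 cells does not settle which is which. One and two are much more plausible in this medium, but a laboratory's first reference has no existing scale to confirm that.

The final chromosome count should therefore be essentially equal to the origin count at drug addition, probably one or two in most cells, with the drugs changing very little. Confidence is fairly high for that equality and lower for the proportions in each peak. The value will describe this starved sample, not growing MG1655.

The preparation can go ahead as planned, with two checks before the mean goes on the sheet. The histogram should show discrete peaks with little signal between them, and the one-chromosome position should be confirmed once against identically stained, slowly growing cells, such as an acetate culture. The cell-weighted mean of the assigned counts can then be entered as origins per cell.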